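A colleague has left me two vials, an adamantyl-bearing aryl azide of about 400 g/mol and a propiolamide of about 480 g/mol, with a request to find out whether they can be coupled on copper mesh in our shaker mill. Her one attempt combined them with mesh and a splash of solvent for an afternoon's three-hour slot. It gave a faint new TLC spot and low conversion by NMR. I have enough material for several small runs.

Simply repeating her run would probably make me reject the mesh too early. The changes that matter most are adding sodium ascorbate and milling for 6–8 h. My instinct says that metal needs oxidizing to Cu(I) and that a reductant cannot help. Yet for bulky pairs it can about triple the early yield, with much more product arriving later. Perhaps it draws Cu(I) out of the surface oxide and keeps it reduced, but that hasn't been established.

Before anything is shaken, I need to check the azide's sensitivity to heat and impact. Any sodium azide carried over must go, since it makes explosive compounds with both copper and dichloromethane.

I'll clean the mesh with 1 M HCl, then water, then acetone, and snip it into 5 mm squares once dry. For 0.025 mmol, I need 12 mg alkyne, 15 mg azide (1.5 equiv), 5 mg ascorbate (1.0 equiv) and 96 mg mesh, which is eight times the alkyne's mass. Those solids total 128 mg, so 0.23 µL per milligram means about 29 µL dichloromethane. Everything goes into a 1.5 mL steel jar with five 3 mm balls. The opposite jar gets the same charge minus ascorbate.

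I'll run at 30 Hz and take conversions by NMR with an internal standard at 3, 6 and 8 h, stopping only when they flatten. I'll also see whether the squares are etched or merely torn, as a rough indicator of activation. Then I'll rinse out with dichloromethane, wash with 1 M HCl, water and brine, and run a column.

I won't promise her a yield, because support for this recipe is limited to a few milligram reactions. If she wants a comparison with a salt, I'll match the times. If she wants more material, I'll step up slowly in a bigger, shielded jar and follow conversion again.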